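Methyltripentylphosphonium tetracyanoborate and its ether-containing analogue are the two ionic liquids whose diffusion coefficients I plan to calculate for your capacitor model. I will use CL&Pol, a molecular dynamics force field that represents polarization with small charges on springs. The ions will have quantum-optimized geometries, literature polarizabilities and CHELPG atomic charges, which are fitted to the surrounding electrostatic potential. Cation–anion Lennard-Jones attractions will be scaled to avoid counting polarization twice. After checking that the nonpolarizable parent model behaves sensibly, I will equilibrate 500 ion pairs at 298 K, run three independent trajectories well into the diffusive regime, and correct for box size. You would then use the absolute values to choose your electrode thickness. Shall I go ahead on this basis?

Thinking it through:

Electrode thickness will depend on the absolute diffusion coefficients, so an error shared by both liquids will not cancel. Sampling is one possible source, since these liquids move slowly at 298 K, but three independent trajectories well into the diffusive regime should reveal that uncertainty. Five hundred ion pairs with a box-size correction should likewise leave only a small finite-size error.

The charges are less secure. CHELPG reproduces the potential outside an ion, where buried atoms such as boron and phosphorus are poorly distinguished from their neighbours. Quite different charge sets can fit almost equally well while placing different charges on the exposed nitrogens and nearby cation hydrogens. Those contacts help determine how easily an ion escapes its neighbours. Scaling the Lennard-Jones attraction also removes double-counted polarization only approximately, and nothing guarantees that the resulting balance suits tetracyanoborate or the ether side chain.

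Would a modest imbalance matter? Diffusion depends roughly exponentially on the barrier to rearrangement. Taking a plausible barrier of 35 kilojoules per mole, a ten percent error is 3.5, against a thermal energy of about 2.5. That changes diffusion roughly fourfold. At a fixed charging time, thickness scales with the square root of diffusion, so the electrode could be wrong by a factor of two. All three trajectories could still agree closely, because they share the same parameters.

Checking the nonpolarizable parent would catch gross mistakes in structure or density, but density is fairly insensitive to these barriers. Such models also usually diffuse too slowly, so sluggishness caused by poor parameters could pass as normal, and a speed-up on adding polarization would look reassuring without establishing accuracy.

We should run the simulations, but hold off choosing a thickness until they have been compared with a measured transport property for each liquid near 298 K, preferably diffusion by pulsed-field-gradient NMR, or otherwise viscosity. A severalfold error is a credible risk, and although its direction is uncertain, we can be quite sure the present checks would not exclude it.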